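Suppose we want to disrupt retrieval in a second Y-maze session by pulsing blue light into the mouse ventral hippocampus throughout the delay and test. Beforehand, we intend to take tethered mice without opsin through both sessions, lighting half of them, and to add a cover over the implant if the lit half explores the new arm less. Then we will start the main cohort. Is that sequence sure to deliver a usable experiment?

It is not, and the score shows why. With N seconds in the novel arm and F in the familiar goal arm, preference is P = 100N/(N + F). An indifferent mouse averages 50. If controls average C, abolishing their preference produces a difference of C − 50, and removing a fraction f produces f(C − 50).

For standard deviation s, 80% power at a two-sided 5% level therefore requires about 16s²/[f(C − 50)]² mice per group. As C approaches 50, no number suffices.

That is where opsin-free mice land with 20 Hz ventral hippocampal blue light through a repeat session's delay and test, probably owing to the light, less likely to retesting. So C and s must come from your lit group, never from sample-phase controls.

Your unlit group locates the trouble. If it also fails, address the assay, tether or retesting and pilot again. If only lit mice fail, a cover is the first thing to try, but it should help only if visible light is the cause, and would not stop tissue heating.

Add another pilot after covering, and start the main cohort only when lit controls clearly exceed 50.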